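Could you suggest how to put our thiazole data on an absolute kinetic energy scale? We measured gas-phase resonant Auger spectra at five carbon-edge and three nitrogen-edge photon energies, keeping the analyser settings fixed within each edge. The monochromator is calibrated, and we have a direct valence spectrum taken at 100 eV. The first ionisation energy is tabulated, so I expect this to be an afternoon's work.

Spend most of that afternoon finding which valence band best keeps its shape on resonance. The nuclei move before the core hole decays, so the origin belonging to your tabulated value may be lost among other vibrational lines. Picking a neighbour would put your kinetic energies one to a few tenths of an eV too high.

1. Calibrate the 100 eV spectrum with the adiabatic ionisation energy.
2. At matched resolution, superimpose every isolated participator (one-hole) band on its direct version, adjusting height and offset. Do this for all eight spectra.
3. Select the least altered band with a recognisable peak, even if another is sharper at 100 eV. Decide separately for each edge, because a band fades when its orbital has little density on the excited atom.
4. Take BE_ref from that very peak in the direct spectrum. An adiabatic value applies only if it coincides with the peak.
5. Measure its resonant position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to each axis.

Support for this procedure is only qualitative, so plot Δ against photon energy within each edge. If it tracks the absorption, suspect a moving reference.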